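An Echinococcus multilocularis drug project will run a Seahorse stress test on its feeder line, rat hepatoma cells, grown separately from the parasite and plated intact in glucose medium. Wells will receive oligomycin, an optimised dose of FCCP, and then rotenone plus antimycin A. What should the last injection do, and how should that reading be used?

Model answer. Treating an inhibitor-resistant rate as background goes wrong when the activity being measured escapes the inhibitor. This can happen in the parasite's intact germinal layer cells, which, for reasons unknown, may respond to FCCP but not to rotenone plus antimycin A. Subtraction then wipes out real respiration.

That error requires unresponsive cells, and these wells contain only rat cells, whose respiratory chain is blocked at complexes I and III by the two drugs. Expect consumption to fall to a plateau, typically 20–30% of basal. Subtract that value from the earlier readings as non-mitochondrial consumption, and calculate basal and maximal respiration in the ordinary way.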